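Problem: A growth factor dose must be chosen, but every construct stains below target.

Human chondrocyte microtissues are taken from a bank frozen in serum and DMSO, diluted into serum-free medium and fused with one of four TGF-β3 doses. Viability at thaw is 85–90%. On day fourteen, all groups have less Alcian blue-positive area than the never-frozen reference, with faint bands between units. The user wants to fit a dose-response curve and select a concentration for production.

**Likely cause:** The microtissues may have lost their surface cells before receiving any growth factor. Direct dilution withdraws protein abruptly, which is thought to cause oncotic shock. Dead surfaces then become persistent, glycosaminoglycan-poor joints. A curve fitted now could confuse thawing injury with a need for more growth factor.

High viability does not rule this out. For uniformly distributed cells, a dead shell of thickness t on radius R leaves a live fraction of (1 − t/R)³. A 10 µm shell on a 250 µm radius leaves 88%.

**Remedy:** Start with new vials where possible. Steps 2 to 4 matter most.

1. Warm all solutions and thaw the vials at 37 °C.
2. Wash each 1 mL in 10 mL of DMSO-free medium containing 90% serum, so that DMSO falls while protein stays high.
3. Soak in 50% serum for five minutes.
4. Soak in 10% serum for five minutes.
5. Wash and resuspend in serum-free chondrogenic medium.
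6. Fuse at 2% oxygen, because 20% can cause pale joints independently. Choose five-day microtissues over ten-day ones if available.

**Verification:**

7. At one dose, run stepwise-washed, directly diluted and never-frozen groups, matched for donor, age and oxygen.
8. Look for dead rims by confocal live/dead imaging, including an ethanol-killed control. Do not rely on resazurin, whose signal can drop after thawing even when cells survive.
9. After fourteen days, examine the joints and measure the Alcian blue-positive area fraction.
10. Once the joints resemble the reference, repeat the dose series and fit the curve.

**Limits:** The evidence is preliminary and in vitro, and the mechanism is unproven, so let your pilot establish the size of the benefit. If serum is prohibited, human serum albumin at 2.25, 1.25 and 0.25 mg/mL is an option, but it supplies far less protein and needs its own validation.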